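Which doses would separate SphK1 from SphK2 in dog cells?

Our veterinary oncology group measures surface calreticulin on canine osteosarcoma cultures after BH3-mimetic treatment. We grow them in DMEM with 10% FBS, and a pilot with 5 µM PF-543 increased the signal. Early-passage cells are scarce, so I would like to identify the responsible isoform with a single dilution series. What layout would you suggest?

Best answer: Spend those cells on a titration in delipidated serum from the start. Regular FBS provides sphingosine-1-phosphate (S1P), the very molecule you are trying to deplete. That could conceal the response to SphK1 inhibition and make a micromolar threshold look like evidence for SphK2.

Let the cells attach for 24 hours, rinse, and treat in 5% delipidated FBS, with companion wells in 5% regular FBS. Try 0, 10 nM, 100 nM, 1 µM and 5 µM PF-543 for 20–24 hours, with and without mimetics. Keep the mimetic dose submaximal in each serum. Express each combination as a fold change over mimetics alone in that serum.

The 100 nM wells matter most, since 5 µM is nonselective. An increase there points to SphK1. If only micromolar doses work despite delipidation and verified SphK1 inhibition, consider SphK2 or another target.

This approach rests on thin evidence from human cells. Confirm it by knockdown in delipidated serum, and test whether albumin-bound S1P, matched to your regular medium, reverses the increase.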